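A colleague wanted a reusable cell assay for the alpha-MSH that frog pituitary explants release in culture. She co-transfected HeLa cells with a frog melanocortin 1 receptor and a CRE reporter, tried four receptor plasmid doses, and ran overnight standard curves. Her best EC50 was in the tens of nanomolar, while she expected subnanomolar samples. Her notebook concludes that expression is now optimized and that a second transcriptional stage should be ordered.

That order is premature. All four doses shared the uneven plasmid uptake of transient transfection, a format that can conceal upwards of a hundredfold in sensitivity. She should integrate the receptor using Sleeping Beauty, select for about ten days, and transfect the reporter into the uncloned survivors. She should then measure their EC50 from 1 pM to 10 µM beside her current setup, because a large gain is unproven for this receptor. The extra stage is warranted only if stable cells cannot give graded signals at sample concentrations, three standard deviations above the vehicle mean.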